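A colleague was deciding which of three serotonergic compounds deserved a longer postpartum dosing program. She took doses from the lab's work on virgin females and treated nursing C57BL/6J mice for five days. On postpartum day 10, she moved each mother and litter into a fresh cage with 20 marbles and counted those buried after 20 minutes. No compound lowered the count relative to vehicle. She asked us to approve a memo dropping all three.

The memo should wait, because this screen could hardly have detected a working compound. A C57BL/6J mother with her pups buries about one marble in twenty, whether the cage is fresh or familiar. Look at the vehicle counts first. If they sit around zero to two, there was almost nothing to reduce.

Repeat the screen with equalized litters kept warm in another room, out of earshot. Give each dam 30 minutes alone on 5 cm of sawdust, add 20 marbles, and count those at least two-thirds covered after 20 minutes. Keep separation time identical, and confirm that vehicle dams now bury well above the floor.

The doses also need support from lactating animals. Repeated low-dose citalopram can return separated dams almost to the floor while leaving virgin females unaffected, so virgins are a poor guide. That evidence is narrow, which makes a pilot in her own dams worthwhile.

She can then shortlist compounds that reduce burying during separation without impairing activity or rotarod performance relative to vehicle dams.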